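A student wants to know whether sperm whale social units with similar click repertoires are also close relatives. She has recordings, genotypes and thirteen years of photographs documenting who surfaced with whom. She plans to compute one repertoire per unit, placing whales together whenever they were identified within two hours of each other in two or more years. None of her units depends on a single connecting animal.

**Why might her repertoires describe the wrong groups?**

Her criterion adds links and never removes them. Units drifting together can satisfy it years before they become inseparable, so she could blend two repertoires and two families. Many pairs link up during such a drift, which is why no lone connector appears.

**What should she do before averaging?**

For every well-sampled year, she should score each pair as twice their days in the same cluster divided by the sum of their days identified. She should then partition each unit's annual network by eigenvector-based modularity, taking values above about 0.3 as suggesting subdivision, and count the subsets' days together and apart. Finding nothing in a poorly sampled year settles nothing.

**How should those counts change her analysis?**

If separation steadily gives way to almost constant company, she keeps the original units, records when they merged, and repeats her between-unit test without that pair, which could dominate it. If company comes and goes, she keeps one unit with labelled modules. This distinction rests on few cases and has no validated threshold, so she should compare pooled and split results.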